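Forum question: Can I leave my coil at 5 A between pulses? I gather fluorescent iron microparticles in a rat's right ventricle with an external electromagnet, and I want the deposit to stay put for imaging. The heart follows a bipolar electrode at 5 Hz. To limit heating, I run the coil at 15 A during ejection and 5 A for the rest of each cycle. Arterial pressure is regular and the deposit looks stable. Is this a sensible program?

The usual approach is to keep a holding current, and its flaw appears when loose particles must themselves trigger the beats. They then need the field off for most of each cycle, apparently so that they can loosen and hit the wall again. In your preparation, the electrode triggers every beat, and the magnet only has to keep the deposit in place. Pinning is exactly what you want, so keep the 5 A baseline. Dropping to zero would invite washout for no pacing benefit. Carry on imaging, and monitor the deposit and coil temperature as usual.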